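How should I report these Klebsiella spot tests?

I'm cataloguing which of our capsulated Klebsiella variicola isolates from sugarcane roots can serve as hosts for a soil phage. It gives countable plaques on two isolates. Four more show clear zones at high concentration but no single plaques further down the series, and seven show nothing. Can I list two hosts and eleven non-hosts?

Test the eleven in liquid first. In Acinetobacter baumannii, such pairs sometimes replicate in broth, even with unchanged growth curves. That may extend to other bacteria with variable capsules, but you'll need to check yours.

Start cultures with roughly 10^4 PFU/ml and grow for three days, making two daily 1:100 transfers. Then titre cell-free samples on an isolate that does give plaques. Dilution leaves only about 1 PFU/ml of input, so readily countable phage indicates replication. Run known-host, phage-only and bacteria-only controls, and report broth and plate results separately.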